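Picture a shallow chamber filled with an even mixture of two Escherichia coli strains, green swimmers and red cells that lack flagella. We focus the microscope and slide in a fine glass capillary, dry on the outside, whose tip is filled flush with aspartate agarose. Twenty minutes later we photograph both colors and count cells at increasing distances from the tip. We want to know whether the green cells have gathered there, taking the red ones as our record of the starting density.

Can we trust the red cells? They would worry me if we had poured the suspension around a gel already in place. That can leave a cell-free band, probably stagnant liquid, which only swimmers cross quickly, and we would then need a swimming, non-responding reference. But our cells were there first, and the source entered liquid they already occupied. So proceed as usual. Divide each color's profile by its distant plateau, then divide green by red. Values above one near the tip mean that the swimmers have gathered.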